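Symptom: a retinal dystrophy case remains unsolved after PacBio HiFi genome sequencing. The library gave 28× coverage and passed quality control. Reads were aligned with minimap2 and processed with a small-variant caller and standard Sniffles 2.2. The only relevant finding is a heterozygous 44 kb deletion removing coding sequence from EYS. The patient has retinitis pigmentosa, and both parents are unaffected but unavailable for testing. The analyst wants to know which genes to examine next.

Exactly one damaged allele has turned up in a recessive gene that fits the disease, and only the call list suggests that the other is intact. Mark EYS as undetermined before moving on.

Likely cause: above 50 kb, Sniffles 2.2 compares depth at an event's centre with depth at its flanks. A heterozygous loss should score 0.5 against a limit of about 0.66, so patchy coverage can disqualify it while the smaller deletion is called perfectly.

1. Plot binned depth over EYS and a few megabases on each side. This is the essential check, because it does not depend on any call. Widen the bins until normal regions are steady enough to reveal a 50% shift.

2. Compute copy number as 2 × local depth / diploid depth. Values near one, three and four suggest deletion, duplication and triplication.

3. Repeat calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the outputs. A lost deletion may reappear. Because these limits are lenient, require matching depth and junction reads.

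4. Judge large gains from depth or optical mapping. They can stay uncalled after both tuning and NGMLR realignment. Reject overlapping calls whose ends miss the depth steps, as these can be many times too long.

5. Phase any second variant, which MLPA cannot do. If reads do not link the pair, use optical mapping, aiming above 100× with a molecule N50 over 230 kb. Keep sequencing breakpoints, since optical positions may be several kilobases off.

Conclude that there is just one heterozygous deletion only if the other exons have normal dosage and neither relaxed nor small-variant calling finds a credible partner.

The evidence for this advice is limited and comes from Nanopore data. Miss rates, false-positive rates and the size at which calls fail are unknown, so run known positives through your HiFi pipeline.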